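When does an experiment begin, from the cell's point of view? For MC3T3-E1 bone precursors, it begins at plating. As they spread on the dish, they activate a stress pathway for hours, possibly through membrane tension. A same-day control therefore misrepresents a resting cell.

For an engineered human line used in sodium channel recording, it begins in the pipette. Shear and fresh medium, both routine for other lines, raise bulges in the membrane that hinder an electrode from sealing. In each case, cells have responded to their preparation before any data are collected.

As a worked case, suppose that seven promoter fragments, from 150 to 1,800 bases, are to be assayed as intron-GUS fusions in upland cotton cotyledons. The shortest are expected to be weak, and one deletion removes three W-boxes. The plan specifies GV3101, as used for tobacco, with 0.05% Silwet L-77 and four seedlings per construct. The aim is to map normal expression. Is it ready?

Inoculation corresponds to the plating, and the tobacco recipe to a routine inherited from different cells. Silwet stimulates wound transcription, so fragments bearing W-boxes, which are defence motifs, may read high and suggest a false requirement for normal expression. There is also a separate fact that neither comparison predicts: GV3101 performs poorly in cotton, and weak fragments may appear inactive. Simply being gentler will not solve both problems.

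The plan needs two changes. To detect the weak fragments, run the whole series in LBA4404, which offers about ten times the activity of GV3101 and four times that of EHA105, although these figures rest on little evidence. Subtract a promoterless control in that strain, and reserve Silwet for inadequate signal. Because LBA4404 also increases wound transcription, repeat the W-box comparison in EHA105 with 0.01% Tween 20. In both runs, measure GhWRKY40 against GhUBQ7 in inoculated and untreated seedlings, and distrust any deletion effect that fades with this wound marker.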